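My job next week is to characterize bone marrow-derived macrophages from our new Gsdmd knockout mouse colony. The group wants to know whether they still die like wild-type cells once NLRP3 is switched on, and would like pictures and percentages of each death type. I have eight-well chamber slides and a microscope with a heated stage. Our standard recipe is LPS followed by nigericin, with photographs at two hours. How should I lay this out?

GSDMD-deficient macrophages can look necrotic after nigericin while containing plenty of cleaved caspase-3 and caspase-8. After ATP they cleave the same enzymes, but shrink into apoptotic bodies. Wild-type cells swell either way, so our standard recipe could make the genotypes look alike. Osmotic masking is one untested explanation, and real lysis through gasdermin E is another.

I'll therefore plan around ATP. Results are mixed from lab to lab, so my first run must include both triggers.

1. I'll prime both genotypes with 100 ng/mL LPS for three hours.
2. One hour into priming, I'll add a caspase-3/7 reporter and 0.1 µg/mL propidium iodide (PI).
3. Each genotype gets four wells: LPS only, 20 µM nigericin, 5 mM ATP, and ATP with an NLRP3 inhibitor. I need the last because ATP can make cells shrink and bleb independently of NLRP3.
4. I'll record shape, reporter and PI from stimulation onward for several hours. A late snapshot would catch apoptotic cells after they too had swollen.
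5. I'll compare reporter and PI onset, since pyroptotic cells also become reporter-positive. I expect the curves to rise together in wild-type cells. In knockouts, the reporter should lead by roughly an hour with ATP and only slightly with nigericin. Timing is just supporting evidence: the reporter may enter intact cells slowly, so a short lead doesn't rule out apoptosis.

Then I choose. If nigericin-treated knockouts shrink and turn positive well before PI enters, our recipe stays. If neither trigger activates the reporter, I troubleshoot priming and detection. If positive knockouts swell with nigericin but shrink with ATP, and the inhibitor blocks lasting fragmentation, I take my percentages from ATP, without extending them to nigericin-treated cells. Any other pattern means I won't classify by shape.

I'll make up fresh ATP and book the microscope for that eight-well comparison.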